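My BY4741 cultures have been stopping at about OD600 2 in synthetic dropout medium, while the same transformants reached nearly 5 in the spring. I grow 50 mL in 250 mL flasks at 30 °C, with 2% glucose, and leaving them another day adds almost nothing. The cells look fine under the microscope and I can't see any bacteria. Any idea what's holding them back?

My best bet is that they're running out of a required supplement, especially if your dropout mix has changed since spring. In order, I'd consider these causes:

1. Leucine or another supplement is limiting. BY4741 needs leucine, histidine, methionine and uracil, and some recipes supply too little leucine. Use 400 mg/L leucine and 100 mg/L each of the others, omitting whichever you select on.
2. The base medium is wrong or has deteriorated. Nitrogen base without ammonium sulfate needs 5 g/L added, and old or overheated stocks lose vitamins. Remake it and filter-sterilize.
3. The OD reading has changed. Undiluted cultures read falsely low, and instruments differ, so dilute tenfold and use the same spectrophotometer as in spring.

Check the diluted reading first. If it's still 2, split a stalled culture into 5 mL portions and add the required supplements to one, ammonium sulfate to another, glucose to a third and nothing to a fourth. Whichever resumes growth overnight identifies the shortage.

If none does, grow fresh cells from the freezer in a colleague's medium, with and without 50 mM MES at pH 6 to test for acidification. Should they still stall, retransform, and patch the old cells on YP glycerol to check for petites, which stop growing once the glucose is gone.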